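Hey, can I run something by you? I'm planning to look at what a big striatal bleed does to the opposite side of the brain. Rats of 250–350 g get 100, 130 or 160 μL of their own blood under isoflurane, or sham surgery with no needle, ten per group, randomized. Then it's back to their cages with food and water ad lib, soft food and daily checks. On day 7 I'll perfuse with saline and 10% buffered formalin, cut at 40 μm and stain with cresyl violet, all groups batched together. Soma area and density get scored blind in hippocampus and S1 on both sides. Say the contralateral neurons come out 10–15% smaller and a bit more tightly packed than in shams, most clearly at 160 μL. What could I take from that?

Let's imagine we get that result and it proves misleading, then work backwards. Blind scoring and batched staining protect everything after fixation, but they can't see the state each rat was in at perfusion.

Could the sickest rats simply be dehydrated? If somata shrink evenly, 10–15% less area means roughly 15–22% less volume. Even a passive osmometer would need osmolality to rise by around a fifth, which means a gravely ill rat. Over days, brain cells also accumulate osmolytes and recover most of their volume. With soft food, daily checks and a week to recover, dehydration is unlikely to explain much.

Could the bleed have spoiled the perfusion? Poor fixation can produce shrunken neurons, but we'd expect dark, angular cells in patches. By day 7, swelling should be receding, so a dose-related fixation failure across two contralateral regions is also unlikely. Ordinary formalin shrinkage affects the shams too.

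So we can take the result largely at face value: a large striatal bleed is followed by smaller, more closely packed neurons far from the lesion, most clearly at the highest volume. That grading argues against the needle track being responsible, and the opposite hemisphere shouldn't be treated as an unaffected control. The pattern fits tissue giving up volume to accommodate the mass, although one fixed time point can't separate that from atrophy after lost input, or establish reversibility. To claim pressure compensation, we'd want intracranial pressure measurements and earlier and later time points.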